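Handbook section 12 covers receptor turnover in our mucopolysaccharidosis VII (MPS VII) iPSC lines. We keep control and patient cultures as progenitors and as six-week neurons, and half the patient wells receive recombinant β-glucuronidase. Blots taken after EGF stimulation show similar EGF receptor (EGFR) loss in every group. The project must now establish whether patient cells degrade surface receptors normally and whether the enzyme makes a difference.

1. Add the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts. Its degradation can fail, and recover with enzyme, while EGFR looks normal.
2. Use control, patient and treated neurons, because progenitors can hide the defect.
3. Bind EGF or CAR's ligand, canine adenovirus type 2 fiber knob, in separate chilled wells, then warm to synchronize uptake.
4. Express receptor/actin as a percentage of baseline, judging each receptor separately. If only one persists, report a cargo-selective defect.
5. Confirm in another patient line, because the supporting evidence is thin.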